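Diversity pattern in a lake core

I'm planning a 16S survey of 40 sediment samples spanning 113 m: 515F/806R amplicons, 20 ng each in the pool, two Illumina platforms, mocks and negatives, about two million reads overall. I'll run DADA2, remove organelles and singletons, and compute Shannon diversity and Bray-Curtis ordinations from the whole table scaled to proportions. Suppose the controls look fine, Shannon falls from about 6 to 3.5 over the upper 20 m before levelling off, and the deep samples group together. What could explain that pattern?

I picture a cell settling onto the lake bed amid fresh organic matter and varied electron acceptors. As it is buried, oxidants and digestible food run out. Over millennia most neighbours die and their DNA decays, leaving a few lineages that survive on very little energy.

Could unequal read counts mimic that? I expect roughly 50,000 reads per sample before filtering, and Shannon generally stabilises within a few thousand. With natural logs, 6 to 3.5 means about 400 effective taxa falling to 33. Severalfold read differences cannot plausibly produce that, and Bray-Curtis on proportions is likewise driven by abundant taxa. Only nearly failed libraries would concern me.

I also wonder whether my cell is still alive when sampled. Oxygen during core handling might kill it, but with prompt freezing its DNA still counts, as does DNA from dormant and long-dead cells. Decaying relic DNA may therefore contribute to the upper decline, which limits claims about activity without making the pattern false.

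I would read this as a real burial gradient, most likely from energy limitation selecting a small, shared community that changes little below 20 m. I'd proceed as planned and compare the transition with organic carbon, porewater chemistry, age and lithology to assess the contribution of past lake conditions.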